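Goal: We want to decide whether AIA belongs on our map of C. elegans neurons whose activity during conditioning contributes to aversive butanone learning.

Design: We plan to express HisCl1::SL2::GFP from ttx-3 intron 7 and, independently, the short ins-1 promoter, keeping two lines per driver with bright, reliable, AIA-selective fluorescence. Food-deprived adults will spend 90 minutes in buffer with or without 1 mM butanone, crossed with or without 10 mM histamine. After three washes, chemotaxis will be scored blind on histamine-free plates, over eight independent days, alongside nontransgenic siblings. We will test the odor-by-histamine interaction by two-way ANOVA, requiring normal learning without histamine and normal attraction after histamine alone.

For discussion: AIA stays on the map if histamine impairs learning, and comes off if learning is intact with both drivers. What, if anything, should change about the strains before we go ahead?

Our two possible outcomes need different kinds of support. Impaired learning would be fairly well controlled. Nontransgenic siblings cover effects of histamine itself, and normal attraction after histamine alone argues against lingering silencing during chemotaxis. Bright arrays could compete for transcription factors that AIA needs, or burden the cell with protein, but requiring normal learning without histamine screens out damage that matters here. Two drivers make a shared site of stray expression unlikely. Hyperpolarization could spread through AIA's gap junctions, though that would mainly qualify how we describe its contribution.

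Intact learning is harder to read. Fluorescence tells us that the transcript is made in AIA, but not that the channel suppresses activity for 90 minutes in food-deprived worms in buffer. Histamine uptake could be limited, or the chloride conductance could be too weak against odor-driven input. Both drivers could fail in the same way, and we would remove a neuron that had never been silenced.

Calcium imaging could settle that, but would even complete silencing impair learning if AIA shares the job with other neurons? Odor information travels through several interconnected interneurons, so another route might cover for it. Both drivers would leave that route open, and their agreement could take a real contributor off our map. To expose such a role, we need to ask whether AIA matters when other cells are silent too.

We should keep the selective lines and add a broader HisCl1 line, using a promoter such as gcy-28d and choosing a line with reliable expression in AIA plus other identified neurons. If histamine impairs its learning, we then spare AIA by expressing sense and antisense HisCl1 RNA there. Restored learning would keep AIA on the map as part of a circuit, even if both selective drivers show nothing. Because double-stranded RNA can spread, we should target GFP in the same way and confirm that only AIA loses fluorescence. If no line gives a defect, AIA's contribution stays unresolved.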